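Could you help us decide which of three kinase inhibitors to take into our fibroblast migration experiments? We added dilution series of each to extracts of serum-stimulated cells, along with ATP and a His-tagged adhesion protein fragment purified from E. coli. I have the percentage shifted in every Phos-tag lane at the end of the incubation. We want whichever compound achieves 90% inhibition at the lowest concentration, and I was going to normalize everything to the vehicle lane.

Your choice depends on knowing what complete inhibition looks like, and that may not be an empty upper band. The fragment could have been phosphorylated in E. coli, even without a kinase domain. No inhibitor removes that phosphate. If it supplies more than about a tenth of the vehicle signal, even a perfect compound could miss your cutoff.

1. **Examine the stock before fitting anything.** Host phosphorylation is too thinly documented to guess its size. Compare untreated and phosphatase-treated fragment on Phos-tag and standard gels. If there is no phosphatase-sensitive band unique to Phos-tag, your planned normalization can stand.
2. **Strip any existing phosphate.** Use untagged alkaline phosphatase in 50 mM Tris-HCl, pH 8.5, plus 1 mM MgCl₂. Pilot enzyme doses and times around six hours at 37 °C until the band declines no further. Run a mock alongside, watching for aggregation and proteolysis. If the kinase needs a priming phosphate, leave the stock untreated and rely on its measured baseline.
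3. **Remove the phosphatase.** Carryover would oppose the kinase and distort the curves. Repurify on Ni-NTA, dialyze into assay buffer containing neither phosphate nor EDTA, and recheck the shift before aliquoting.
4. **Repeat the titrations with one batch.** Reasonable initial conditions are 2 µg fragment, 30 µg extract protein and 50 µM ATP for three hours at room temperature. Shorten this if the vehicle reaction plateaus. Put vehicle, no-extract and complete time-zero reactions on each gel.
5. **Fit the increases.** Calculate f = slow/(slow + fast) and Δf = f(end) − f(zero). Percent inhibition is 100 × [1 − Δf(compound)/Δf(vehicle)]. Read the 90% concentrations from these curves.
6. **Validate the bands.** Confirm even loading on a standard gel and reversal of the new shift by phosphatase.

The ranking will describe net phosphorylation in extract. It will not identify the inhibited enzyme or establish the dose needed in living cells.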